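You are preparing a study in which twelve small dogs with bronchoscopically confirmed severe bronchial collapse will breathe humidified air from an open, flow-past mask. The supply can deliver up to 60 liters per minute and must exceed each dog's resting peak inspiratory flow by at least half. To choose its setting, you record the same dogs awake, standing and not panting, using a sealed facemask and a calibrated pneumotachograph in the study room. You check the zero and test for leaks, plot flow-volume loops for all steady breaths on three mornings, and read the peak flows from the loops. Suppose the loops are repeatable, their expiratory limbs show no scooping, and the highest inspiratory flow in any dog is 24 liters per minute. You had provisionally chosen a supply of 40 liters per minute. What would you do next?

Half again above 24 liters per minute is 36, so a supply of 40 meets the requirement on the recorded numbers. It would go on meeting it up to a true peak of about 26.7, roughly 11% above the highest flow I saw. What matters is whether my recording could have underestimated resting inspiration by more than that.

A leak would make flows read low, but I tested for leaks and checked the zero on a calibrated instrument. Three mornings of repeatable loops in the study room make an unrepresentative session unlikely. I am also using the highest flow from any of the twelve dogs that will take part, so most breaths have considerably more margin. Panting would produce different flows, but the requirement concerns rest.

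The sealed mask itself changes breathing in ways the open one will not. The pneumotachograph adds resistance, which tends to blunt peak flow, while the added dead space causes some rebreathing and encourages deeper breaths. A suitable pneumotachograph offers little resistance compared with a small dog's own airways, whereas mask volume can be appreciable beside its tidal volume. Wearing a mask is also more likely to arouse a dog than to settle it. On balance, I expect the recorded peaks to be about right or somewhat high, which is the safe direction for choosing a supply.

Should the absence of scooping worry me in dogs with severe collapse? Quiet expiration may never reach flow limitation, and slight back pressure from the apparatus could help hold the bronchi open. I would therefore not use these loops to grade the disease. But bronchoscopy has already established the diagnosis, and intrathoracic bronchi tend to widen during inspiration, which is the phase I need. The expiratory shape gives me no reason to distrust that reading.

Raising the supply toward 60 would add noise, draft and demand on the humidifier without a demonstrated need. I am reasonably confident in the margin, so I will set it at 40 liters per minute and proceed.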